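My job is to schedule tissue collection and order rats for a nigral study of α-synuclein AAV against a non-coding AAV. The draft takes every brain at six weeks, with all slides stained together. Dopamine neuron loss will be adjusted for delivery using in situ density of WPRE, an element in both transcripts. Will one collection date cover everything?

Variation between staining runs is the obvious worry, but a single batch takes care of that.

What bothers me more is that my yardstick is made by the cells under study. If the intervention changes how much of it they accumulate, I'll attribute that change to the wrong process. I remember this with importazole: it blocks nuclear import, but also lowers a transfected protein's abundance, possibly by impeding expression, so the import defect looks too large.

In my case, RNA without an open reading frame is probably retained in the nucleus or cleared faster. Controls would seem to have received less vector, and the adjustment would distort the toxicity estimate.

I should expect faint puncta in controls and filled cells with α-synuclein, and I can't count on neuron death or extra null vector to level them. I'll remove the density adjustment and map the territory containing labeled cells, puncta included, through the six-week sections. Since we want a number for delivery, I'll also order extra rats for both groups and book an earlier collection, before degeneration, to measure vector DNA.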